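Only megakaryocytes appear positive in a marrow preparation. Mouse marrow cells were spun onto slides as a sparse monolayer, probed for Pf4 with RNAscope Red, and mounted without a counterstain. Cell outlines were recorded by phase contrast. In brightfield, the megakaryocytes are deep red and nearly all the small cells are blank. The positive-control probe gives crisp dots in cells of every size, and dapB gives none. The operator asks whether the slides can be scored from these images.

These slides carry no counterstain, so there are no dark nuclei to cover a dot. Hidden signal is a concern in crowded, hematoxylin-stained marrow, where the red product should be viewed by its TRITC/Cy3 fluorescence before cells are declared negative. Here the cells are nearly transparent and lie apart, and the positive control shows that dots are visible even in the smallest. Score the brightfield images as usual, using dapB to set the threshold, and record the blank cells as having no detectable Pf4.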